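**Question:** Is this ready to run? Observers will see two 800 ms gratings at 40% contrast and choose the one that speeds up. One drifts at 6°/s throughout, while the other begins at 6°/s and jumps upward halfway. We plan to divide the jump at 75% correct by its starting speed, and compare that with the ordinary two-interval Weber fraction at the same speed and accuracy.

**Best answer:** You are scoring a change within one stimulus, while observers can also compare across stimuli. That misleads whenever the scored difference exceeds the one separating the alternatives. A jump from 5 to 7°/s against a steady 6 would be recorded as 2°/s, though someone comparing final speeds would be resolving only 1, and so would look twice as bad.

That doubling requires the jump to straddle the steady speed, and yours begins at it. A jump from 6 to 7°/s measures 1°/s both within and between intervals. Your starting speed is also the standard, so your fraction already equals (end speed − standard)/standard. Run it and score it as planned.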